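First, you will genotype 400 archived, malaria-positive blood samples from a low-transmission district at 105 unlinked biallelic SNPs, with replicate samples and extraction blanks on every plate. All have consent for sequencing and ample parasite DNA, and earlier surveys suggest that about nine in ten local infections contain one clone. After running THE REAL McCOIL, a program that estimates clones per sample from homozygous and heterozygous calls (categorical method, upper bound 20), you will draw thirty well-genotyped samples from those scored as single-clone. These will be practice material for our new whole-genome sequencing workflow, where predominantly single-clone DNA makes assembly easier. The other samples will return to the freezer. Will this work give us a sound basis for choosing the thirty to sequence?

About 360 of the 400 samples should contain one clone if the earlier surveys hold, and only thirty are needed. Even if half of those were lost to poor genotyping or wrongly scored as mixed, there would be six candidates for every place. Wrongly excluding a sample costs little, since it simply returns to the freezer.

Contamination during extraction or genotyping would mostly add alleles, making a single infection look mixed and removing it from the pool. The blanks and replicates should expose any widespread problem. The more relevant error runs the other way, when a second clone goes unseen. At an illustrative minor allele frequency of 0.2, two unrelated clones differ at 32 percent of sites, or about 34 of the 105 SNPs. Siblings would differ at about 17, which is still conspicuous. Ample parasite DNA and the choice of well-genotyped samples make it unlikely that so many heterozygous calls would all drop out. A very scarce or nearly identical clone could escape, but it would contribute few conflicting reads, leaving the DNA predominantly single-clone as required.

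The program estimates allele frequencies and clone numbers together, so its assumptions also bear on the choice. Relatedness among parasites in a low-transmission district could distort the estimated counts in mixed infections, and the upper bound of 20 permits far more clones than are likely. Could that much freedom also change which samples are scored as single? I cannot tell from the set-up how the fit will behave. Limited experimental evidence suggests that a generous bound occasionally gives a very high count to a pure sample, particularly one with many missing or minor-allele calls. It would be recognisable as a high estimate with hardly any heterozygous calls.

That would inflate an estimate of clone numbers across the district, but none is being made. Here the affected sample would just go back into the freezer, and the pool can easily absorb such losses. Many of those samples would have been passed over for poor genotyping anyway. The thirty come from well-genotyped samples scored as single, and overestimating other samples does not make these any less pure.

Yes, this gives a sound basis for the choice, so proceed with the genotyping and analysis as planned. I am confident that it will leave far more than thirty suitable practice samples.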